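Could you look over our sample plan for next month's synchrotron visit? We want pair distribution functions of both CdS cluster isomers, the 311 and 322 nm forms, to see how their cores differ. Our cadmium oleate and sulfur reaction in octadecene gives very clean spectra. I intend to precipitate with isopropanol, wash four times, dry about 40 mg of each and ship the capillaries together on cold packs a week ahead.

Change the ligand first by making your cadmium precursor with phenylacetic acid. Oleate clusters can partly become ordinary quantum dots during washing, so a clean reaction can yield a PDF that looks too large and ordered. Phenylacetate clusters withstand purification better, although the evidence is qualitative and labs disagree, so rehearse everything at home.

Start from 4:1 cadmium to sulfur, with 30 mmol/kg sulfur, at 180 °C for 20 minutes under nitrogen. Adjust for the new ligand, stopping before dots nucleate. Try incubating at 4 °C for the 311 nm form and 60 °C for the other, until absorption levels off.

Wash an aliquot as few times as will remove free ligand. Try an aprotic antisolvent too, since isopropanol can favor 311 nm. After each wash and drying, require a stationary peak without a new red tail.

Drop the shared cold shipment. Dry 322 nm material can convert at 15 °C, while 50 °C reverses the change. Time each powder's conversion, choose drying, transport and measurement temperatures accordingly, and vacuum-dry shortly before leaving. Recheck absorption after exposure, and suspect dots if sharp correlations outlast 20 Å.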